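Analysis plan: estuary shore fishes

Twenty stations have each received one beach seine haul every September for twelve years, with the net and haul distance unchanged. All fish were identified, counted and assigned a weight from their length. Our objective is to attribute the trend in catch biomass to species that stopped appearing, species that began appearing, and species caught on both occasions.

Baseline. Sampling noise will be estimated inside individual hauls. Permuting fish between years with totals fixed would reproduce an across-the-board decline and misclassify it as noise. For a haul of N fish, a Poisson number with mean N/2 will be selected without replacement as subsample A, leaving B. Draws that empty either will be repeated. Partitioning A against B, and the reverse, will supply the zero-year observations.

Contrasts. Species unique to the first subsample contribute negative biomass, those unique to the second contribute positive biomass, and shared species account for the remainder. Between-year contrasts will pair the same subsamples, A–A and B–B, keeping effort equal to the baseline's. Years one to five will serve as starts.

Model. Each component will be regressed on interval, including zero, with station, start year and end year as random effects. We will report medians and central 95% ranges, per half-haul, from 1,000 random subsets using no haul twice.

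Limits. Support for artificial replicates is sparse, and schooling may make them understate noise. We will check them against paired hauls where feasible.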